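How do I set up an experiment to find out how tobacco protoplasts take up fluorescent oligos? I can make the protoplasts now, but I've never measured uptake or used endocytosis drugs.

First establish that the oligo enters living protoplasts, then test temperature dependence, and only then try drugs. Damaged protoplasts flood with oligo and can look like your best uptake.

Rest the cells for an hour or two, then use about 100,000 in 200 µl of their usual osmotic medium with 1 µM oligo. Cy3 separates well from chlorophyll. Sample at 0, 15, 60 and 120 minutes, wash three times at about 100 × g, and take confocal sections. Score internal fluorescence in at least 50 fluorescein diacetate-positive cells per condition, across three preparations. Include no-oligo and free-dye controls, since degraded oligo can also give signal.

Next compare room temperature with 4°C. Cold-sensitive puncta suggest endocytosis, while a rim suggests surface binding. If nothing enters, PEG delivery provides a positive control for detection.

Then pretreat for 30 minutes with about 30 µM wortmannin or 30 µM ES9-17, a clathrin inhibitor, keeping the drug present during uptake. Match the DMSO, recheck viability, and use 2 to 5 µM FM4-64 in parallel wells to confirm that endocytosis is actually blocked. Avoid tyrphostin A23, which acidifies the cytoplasm.

If both oligo and FM4-64 uptake fall, endocytosis is likely, and expressing a dominant-negative clathrin hub is a good confirmation. If only FM4-64 falls, suspect another route or membrane leakage.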